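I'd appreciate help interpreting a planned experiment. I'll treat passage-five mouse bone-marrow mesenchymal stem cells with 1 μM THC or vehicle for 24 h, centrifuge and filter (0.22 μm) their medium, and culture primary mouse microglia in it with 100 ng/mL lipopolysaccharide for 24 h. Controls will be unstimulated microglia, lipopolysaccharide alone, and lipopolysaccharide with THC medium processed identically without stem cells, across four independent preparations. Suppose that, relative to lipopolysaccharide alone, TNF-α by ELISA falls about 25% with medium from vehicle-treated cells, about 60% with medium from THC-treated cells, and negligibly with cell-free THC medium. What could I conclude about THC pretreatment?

Let's set TNF-α with lipopolysaccharide alone at 100. Medium from vehicle-treated stem cells brings us to about 75, medium from THC-treated cells to about 40, and cell-free THC medium leaves us near 100. The comparison that isolates pretreatment is 40 against 75, a further 35 points, or nearly a halving.

The first thing we should weigh is carryover, because THC can act on microglia directly and we have no washout. To explain the result, residual drug would need to produce most of that extra suppression. Yet our cell-free control has had the same dose, incubation, plastic and filter, and does essentially nothing. Stem cells would generally remove some THC by uptake, so that control probably carries at least as much. Secreted material might help some THC through the filter or sensitise microglia to it, but we would need a substantial interaction from an otherwise inactive exposure. That is possible, though much less likely than an effect on the stem cells.

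We might also ask whether TNF-α falls because the medium is exhausted or harms the microglia. The vehicle-conditioned medium already accounts for ordinary nutrient use, so THC would have to change stem cell number or metabolism dramatically within 24 hours, or the medium would have to kill nearly half the microglia. Neither is likely at 1 μM, and centrifugation and filtration remove transferred cells and large debris.

We can therefore conclude that THC pretreatment enhances the ability of these stem cells' conditioned medium to suppress lipopolysaccharide-induced TNF-α release from primary microglia, from about 25% to about 60% inhibition, and that direct action of leftover THC does not account for it. The likeliest explanation is a change in what the stem cells release. Identifying the responsible soluble factors or small vesicles, and the receptor involved, would be a separate experiment.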